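A biochemist would expect a spin that pellets clusters of the enzyme CaMKII alpha to collect those of its beta form too. However, most beta clusters stay suspended, probably being smaller or looser, and it takes an ultracentrifuge to show clearly that they exist.

Likewise, a phage plaque test displays intact CRISPR immunity well but can score a weakened version as dead, probably because successive infections swamp it. The same bacteria still measurably resist incoming plasmids. Both tests suit the strong performer and give the weak one no credit.

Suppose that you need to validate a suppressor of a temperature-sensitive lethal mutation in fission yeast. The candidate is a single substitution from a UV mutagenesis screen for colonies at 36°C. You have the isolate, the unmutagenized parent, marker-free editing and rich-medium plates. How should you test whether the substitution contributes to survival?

Here the proven performer is the isolate, and 36°C corresponds to the customary spin or phage challenge. The substitution alone might restore too little function to build a colony, and be wrongly dismissed. As with CRISPR, the more revealing test would be gentler.

In worms, a recreated suppressor can nearly fail at the screening temperature yet rescue half a degree lower, probably because the isolate carried helpers. Suspect this in yeast, but measure the window yourself.

1. Recreate the substitution in independent parental clones, and revert it in the isolate.
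2. Plate the parent in 0.5°C steps below 36°C to find where colonies first appear.
3. Compare all strains at each step, measuring temperature at the plates.
4. Reject the candidate only if reversion has no effect and recreation fails even near the parent's limit.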